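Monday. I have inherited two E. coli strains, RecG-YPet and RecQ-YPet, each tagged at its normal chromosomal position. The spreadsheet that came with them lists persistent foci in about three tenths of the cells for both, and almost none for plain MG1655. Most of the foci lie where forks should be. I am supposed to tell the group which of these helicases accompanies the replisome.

Possibly neither does, because YPet alone might give those counts and positions, and MG1655 cannot tell me. Not every lab sees such background, so I must check ours. I need two new strains, one per promoter, with the helicase coding sequence removed and YPet's expression signals intact. Each fusion has to beat its own partner strain by more than replicate variation. It must also score higher while replicating than in non-growing stationary cells. Alongside them, I will image tagged DnaX (several copies per fork) and HolA (one) to learn what a negative would exclude.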